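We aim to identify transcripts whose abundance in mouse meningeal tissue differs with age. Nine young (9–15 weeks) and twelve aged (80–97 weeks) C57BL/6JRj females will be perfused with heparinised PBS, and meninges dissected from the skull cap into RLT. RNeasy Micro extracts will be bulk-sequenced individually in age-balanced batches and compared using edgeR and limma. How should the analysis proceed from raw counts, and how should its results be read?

A misleading gene list that survived balanced batches and good RNA quality would most plausibly originate at dissection, because sequencing checks cannot establish that the same tissue was collected at both ages.

Ageing could alter adhesion and hence the layers recovered. However, the skull cap yields predominantly dura with some arachnoid, while pia largely remains on the brain. A broad artefact would require a substantial, consistent shift in that separation. Variable scraps of arachnoid are more likely, and would mainly add noise to layer-specific genes. Fragments of skull marrow, brain or pineal gland deserve similar treatment: a little can dominate a few markers, but should produce recognisable, usually sporadic signatures. Inspecting Slc47a1, Mpo, Snap25 and Tph1 alongside related markers would reveal whether either problem tracks age.

Residual blood could also differ if old mice perfuse less well. It would need to be considerable to affect much beyond globin and other blood transcripts, making it an unlikely explanation for a broad age signature.

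The planned comparison is therefore sound. Raw counts should enter an edgeR DGEList, be filtered with filterByExpr and be normalised by TMM. After inspection of library sizes, MDS plots and the markers above, voom should be applied with a design containing age group and batch, followed by lmFit and eBayes. Each mouse is one observation. Aged-versus-young log fold changes should be reported with Benjamini–Hochberg FDR, conventionally at 5%. Sample quality weights can accommodate a noisy animal.

Significant genes can be read as differing in relative abundance with age in dura-enriched meninges from females of this strain. Immune and immunoglobulin transcripts are likely to rise. Such differences may reflect cell numbers, expression per cell or both. Either satisfies the stated aim, although attributing a change to regulation within a cell type would require cell-resolved measurements.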